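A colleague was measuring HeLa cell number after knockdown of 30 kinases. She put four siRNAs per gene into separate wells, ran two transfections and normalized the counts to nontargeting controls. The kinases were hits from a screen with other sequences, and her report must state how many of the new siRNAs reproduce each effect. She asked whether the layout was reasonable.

The report needs a result for every sequence, which makes this hit validation. Separate wells can be wasteful when a gene ranking is the only goal. There, four pooled siRNAs can be as reproducible as their separate average in a quarter of the wells, so one runs duplicate pools and spends the savings on new sequences. Experience with that is mixed, and it deserves a local check against an independent library. Here, a pool would hide whether one siRNA or all four produced the effect. Her layout is right, and she should proceed.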